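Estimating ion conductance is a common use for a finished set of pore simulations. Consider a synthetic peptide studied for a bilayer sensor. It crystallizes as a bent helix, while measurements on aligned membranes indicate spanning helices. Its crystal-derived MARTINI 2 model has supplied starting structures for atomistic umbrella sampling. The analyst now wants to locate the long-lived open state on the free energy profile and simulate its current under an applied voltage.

The open state depends on the earlier secondary structure assignment. A crystallographic turn becomes a coarse-grained hinge, permitting U-shaped peptides that outlast atomistic sampling. The profile may appear converged yet lie tens of kJ/mol higher and lack its open-pore minimum.

Prepare the pores again with all residues designated helical. Verify that the peptides span the bilayer before and after backmapping, recompute the profile, and take conductance structures from its open minimum, if one exists. Because reports are mixed across laboratories, check both preparations against the measured helix orientation.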